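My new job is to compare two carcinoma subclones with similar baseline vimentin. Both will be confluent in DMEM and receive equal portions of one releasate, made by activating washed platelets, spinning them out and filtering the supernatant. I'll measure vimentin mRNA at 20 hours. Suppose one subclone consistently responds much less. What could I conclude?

A small response can reflect delivery, since a stimulus that fires before reaching its target may have little left to give. With intact washed platelets, the calcium in DMEM can reduce induction, probably through early activation, making cells look sluggish.

That requires resting platelets to enter the medium, and I'm adding none. Activation will already be complete, and the filtered liquid holds only what they released. There is nothing left to trigger prematurely.

I could therefore conclude that this subclone induces less vimentin in response to platelet releasate at this dose and time. I'll add the releasate to ordinary DMEM, compare each subclone with its own vehicle wells, and replicate as usual.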